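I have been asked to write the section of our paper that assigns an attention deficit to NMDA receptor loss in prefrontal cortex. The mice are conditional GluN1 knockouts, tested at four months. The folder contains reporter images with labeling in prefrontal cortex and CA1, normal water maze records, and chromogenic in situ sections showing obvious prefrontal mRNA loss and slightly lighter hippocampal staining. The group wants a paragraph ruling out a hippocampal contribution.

That paragraph depends on CA1 having kept its receptors, and I cannot tell that from this folder. Cre has been active there, and recombination happens cell by cell. Chromogenic signal is nonlinear, so expressing neurons in a packed layer could hide loss in something like half the population. They might also suffice for the maze. That rough size rests on little evidence, so I need our own number. Counting reporter cells could overstate it, since labeling takes one recombination event and a knockout takes two.

The essential job is to score neurons individually, because averaged currents would confuse mosaic loss with uniform reduction.

1. I will use the reporter to choose subfields and layers, keeping superficial and deep prefrontal cortex separate, and sample several mutants and floxed controls at four months.
2. I will record spontaneous excitatory currents near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers.
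3. I will add 20 µM NBQX. Persisting slow events that 50 µM D-AP5 then abolishes make a cell positive. A cell with only fast events, all eliminated by NBQX, is negative.
4. I will confirm that essentially all controls are positive and that negative cells had clear events beforehand. Their twenty largest events over two minutes should rise and decay faster than those of positive cells.
5. I will report negatives over cells tested, the animal count and an exact binomial interval, allowing for clustering within mice. A margin d needs about 3.84p(1−p)/d² independent cells, so an expected fraction p of 0.5 and a margin of 0.2 require 24.

This measures synaptic receptors only. Meanwhile, I will report preserved maze performance separately and write: "The slightly reduced hippocampal signal is consistent with mosaic deletion. Many CA1 neurons may lack functional NMDA receptors, which we have not tested." I cannot yet exclude the hippocampus.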